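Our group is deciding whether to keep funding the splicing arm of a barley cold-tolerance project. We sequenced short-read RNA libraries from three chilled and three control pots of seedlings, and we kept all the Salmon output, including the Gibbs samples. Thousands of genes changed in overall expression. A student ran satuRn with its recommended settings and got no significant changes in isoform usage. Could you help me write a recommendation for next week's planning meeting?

A quick recommendation would say that chilling leaves isoform usage alone, and that could end a worthwhile project. With three to five replicates, satuRn's empirical P-values detect little even when switches are real.

Reanalyze before deciding. The rewritten diffSplice, in edgeR 4.6 with limma 3.64 or later, is far more sensitive at this size and generally holds its false discovery rate. Read the output with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`, which removes the excess variance from reads shared among isoforms. Create a DGEList carrying gene identifiers, filter with filterByExpr, normalize with normLibSizes and fit with glmQLFit. Pass the identifiers and chilling coefficient to diffSplice. Base your recommendation on topSplice, where Simes tests favor one changing isoform and F-tests favor several.

Don't feed the divided matrix back into satuRn, which ranks better on raw estimates. Division suits edgeR, limma and DEXSeq, and it won't cure DRIMSeq's excess false positives.

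Tell the meeting that support comes mainly from mouse-based simulations and that other groups report mixed results. Bring your F-test P-value histogram, which should be level except near zero.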